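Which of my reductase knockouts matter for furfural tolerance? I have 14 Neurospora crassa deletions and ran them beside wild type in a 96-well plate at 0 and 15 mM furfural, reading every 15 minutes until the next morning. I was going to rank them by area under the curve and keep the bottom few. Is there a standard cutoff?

That ranking could label a sensitive knockout as normal. Some deletions look just like wild type in a plate reader but struggle on furfural agar, possibly because early absorbance says little about sustained hyphal extension. Curve area also blends lag with inhibition, and 15 mM alone is mild.

Keep all 14 until you have done the following.

1. Try wild type at 0, 15, 30 and 60 mM in each format, and pick a moderate and a strong dose. Hold the carbon source constant.
2. Spot equal inocula on treated and untreated agar, with wild type, in three independent replicates. Follow radii for several days, since a strong dose can stall even wild type for nearly two.
3. Note the delay, then fit the extension rate. Divide the mutant's treated/untreated rate ratio by wild type's. Values below one suggest sensitivity.
4. Repeat the microplates, scoring lag and endpoint inhibition separately, and count germinated conidia at four and six hours.

Take your cutoffs from the scatter among wild-type replicates, and complement anything reproducibly sensitive in either format. The mismatch is known from very few genes, and agar may miss things too, so compare both.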